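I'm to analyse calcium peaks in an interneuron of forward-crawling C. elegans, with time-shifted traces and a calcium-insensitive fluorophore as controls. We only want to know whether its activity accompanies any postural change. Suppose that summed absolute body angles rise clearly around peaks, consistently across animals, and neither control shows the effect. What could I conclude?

Most people would ask whether movement creates false peaks, but the insensitive fluorophore would have exposed that.

I notice, though, that my measure is a composite, and contributions pulling against each other can leave a composite nearly still. In worms, undulation and turning tend to do just that. A flat total could wrongly clear a neuron, and I'd then need to reconstruct undulation from the first two principal components of posture and examine the remainder separately.

For that to mislead me, however, I would have to be interpreting an absent effect, or claiming its size or kind. Here the total rises, and the question is simply whether posture changes. Some offsetting may well occur, but an unchanged posture cannot produce a changed sum.

I'll keep the planned peak-aligned average. Given that result, I would report that this neuron's activity accompanies increased overall bending during forward crawling, without claiming that it causes the bending.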